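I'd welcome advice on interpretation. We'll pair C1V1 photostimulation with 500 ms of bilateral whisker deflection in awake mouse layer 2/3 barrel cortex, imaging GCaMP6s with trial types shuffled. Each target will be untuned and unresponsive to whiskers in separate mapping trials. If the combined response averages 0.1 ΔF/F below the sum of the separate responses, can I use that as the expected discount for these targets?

People will ask about opsin rundown, but shuffling prevents it from favouring one trial type.

A shared discount makes me check what's being averaged, because subgroups with different responses can mask each other. Seedlings moved onto fluridone branch more on old root and less on new, which a total count can hide.

That trouble requires a mixture. In barrel cortex it arises when well-driven, contralateral-preferring cells, which add about linearly, are assigned the shortfall of their untuned or oppositely tuned neighbours. Your mapping leaves no well-driven cells among the targets. All belong to the class expected to fall about 0.1 short, so average them as planned and use your measured discount.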